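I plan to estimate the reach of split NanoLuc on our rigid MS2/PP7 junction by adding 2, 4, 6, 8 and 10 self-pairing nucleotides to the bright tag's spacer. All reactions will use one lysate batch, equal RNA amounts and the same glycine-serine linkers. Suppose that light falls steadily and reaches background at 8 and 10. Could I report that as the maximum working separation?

Your series changes two things at once. Extending a rigid helix carries its ends apart and twists them out of register, and over the first half turn both changes predict a decline. Only beyond that do their predictions diverge.

Ten self-pairing nucleotides amount to just five base pairs, about 165 degrees and 1.4 nm. You would be stopping where the halves probably face away from each other, which flexible linkers don't overcome, and so would understate their reach.

You couldn't claim a maximum, then. In this junction, darkness at around 8 added nucleotides gives way to partial recovery at around 18, as though these were a half and a full turn. Continue the series to at least 20, and check the dark tags for misfolding. A rebound would rule out your proposed limit and support orientation as the explanation. To estimate what distance itself costs, compare the original tag with the top of that rebound.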